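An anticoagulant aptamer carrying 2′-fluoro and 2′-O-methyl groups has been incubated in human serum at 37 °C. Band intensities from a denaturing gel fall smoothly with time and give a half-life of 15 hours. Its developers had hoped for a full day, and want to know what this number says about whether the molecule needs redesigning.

The intact fraction follows exp(−kt). Approximately, k = a × s, where a is the serum's nuclease activity and s is the aptamer's susceptibility. Half-life is therefore 0.693/(a × s). Because a can vary beyond tenfold among people, 15 hours alone cannot reveal s.

Run a clinically validated, chemically similar aptamer in the same serum, and a cancels:

candidate half-life / benchmark half-life ≈ s(benchmark) / s(candidate).

Nuclease mixtures also differ, making cancellation imperfect, so measure this ratio in at least three sera, sampling from minutes onward. A ratio of one or more in the most reactive favors development, provided ordinary sera allow sufficient working time.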